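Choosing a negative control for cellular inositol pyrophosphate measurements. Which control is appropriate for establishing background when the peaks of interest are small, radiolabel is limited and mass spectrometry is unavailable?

Use half of the same labeled extract, digested to completion with recombinant DIPP1, and compare it with a mock-treated half. DIPP1 removes the diphosphates, so what remains in each window estimates the background from peak tails and comigrating compounds. This needs no separately labeled culture and matches the sample exactly. It matters most for PP-IP4, which can co-elute on SAX with an unidentified species in mammalian extracts.

Neutralize the extract, buffer it near pH 7 with HEPES, and add magnesium to 1 to 2 mM above the EDTA. Start with about 1 µg of enzyme for an hour at 37°C, giving the mock half enzyme storage buffer. Leave out fluoride and minimize IP6 carrier, since both inhibit DIPP1. Establish complete digestion once with a labeled standard spiked into extract, or at least show that more enzyme removes nothing further. Run the halves consecutively, correct for recovery and subtract identical windows. Include a pair for each condition, since treatment can change the background.

The best alternative is a matched line lacking IP6K activity, usually an IP6K1 and IP6K2 double knockout with no IP6K3 expression, or kcs1Δ in yeast. Choose this when the line is already available and enzyme is not, or when you need to show that a peak depends on those kinases. It costs another labeling, so one validation experiment is usually the best use of it. In mammalian knockouts, the 5PP-IP4 peak can fall strongly yet stay above baseline, which need not mean surviving IP6K activity if IP7 and IP8 are undetectable. Integrate the earlier peak of I(2,3,4,5,6)P5 or its enantiomer separately, since it can rise in the knockout and inflate your background. Single IP6K1 or IP6K2 knockouts, knockdowns and the inhibitor TNP leave residual pyrophosphates and cannot define zero. A blank injection measures only counter background and carryover.

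Splitting halves your signal, so count the relevant vials for ten minutes or longer before spending more label. Accumulating 400 counts gives about 5% counting error, and both halves contribute error to the subtraction. If the difference is less than about three times its uncertainty, report it as below detection and give that limit.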